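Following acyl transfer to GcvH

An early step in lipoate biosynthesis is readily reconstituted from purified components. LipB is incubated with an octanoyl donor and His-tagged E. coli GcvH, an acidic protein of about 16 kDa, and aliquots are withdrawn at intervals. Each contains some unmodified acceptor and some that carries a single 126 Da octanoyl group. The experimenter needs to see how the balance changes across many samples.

The two forms can be separated by standard 12% SDS-PAGE, on which the heavier, octanoylated form is the lower band. An argument from mass alone would predict an undetectable retardation and lead one to discard a useful assay. Small acidic proteins take up SDS poorly, however, and their mobility is a poor reflection of their size. The mechanism of this particular shift has not been established.

Terminate each aliquot by adding SDS loading buffer to 1×, and freeze it at −20 °C. Establish a load and run length that resolve a mixture of apo protein and endpoint product. Include apo and enzyme-free controls to identify the bands. When the donor is octanoyl-acyl carrier protein, run it alone as well, since the E. coli carrier appears near 18 kDa and may be mistaken for GcvH.

Conversion within a lane is estimated as lower / (upper + lower), with LipB excluded. Numerical use requires calibration against mixtures of known composition. Reversed-phase HPLC is preferable for kinetic constants, and intact mass confirms product identity. Other acceptors and acyl chains require their own standards on both SDS and native gels.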